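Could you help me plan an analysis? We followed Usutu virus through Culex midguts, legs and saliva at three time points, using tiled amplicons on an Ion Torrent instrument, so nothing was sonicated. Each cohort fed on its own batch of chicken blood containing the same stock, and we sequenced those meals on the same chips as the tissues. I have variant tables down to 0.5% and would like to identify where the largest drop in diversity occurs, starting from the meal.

Check the meals first, because they could exaggerate your first drop. Even without sonication, individual blood batches can contribute false, rare G>U calls, probably through RNA oxidation, and amplicons inherit them.

Match depths and tabulate all twelve substitutions in genome orientation, separating G>U from C>A. Divide each type's alternate-base count by total coverage at sites with its starting base, then compare every meal with the tissues on its chip. Where only meals show surplus G>U, substitute an unaffected meal or sequence your stock. Supporting evidence is still slim, so keep your baselines if the profiles match.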